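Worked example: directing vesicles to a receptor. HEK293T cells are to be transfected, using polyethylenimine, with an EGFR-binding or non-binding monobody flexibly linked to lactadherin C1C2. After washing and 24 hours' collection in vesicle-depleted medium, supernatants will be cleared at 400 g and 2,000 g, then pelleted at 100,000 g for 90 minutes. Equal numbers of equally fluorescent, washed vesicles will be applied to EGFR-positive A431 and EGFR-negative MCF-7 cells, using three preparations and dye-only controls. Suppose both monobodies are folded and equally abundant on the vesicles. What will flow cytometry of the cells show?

A431 cells will fluoresce more strongly with EGFR-binding vesicles than with non-binding vesicles. MCF-7 cells will show similar background signals with both, and dye-only controls should lie near untreated cells.

The C1C2 domain binds phosphatidylserine on the vesicle membrane, leaving the flexibly linked monobody available to engage EGFR. A431 cells carry abundant receptor, so vesicles displaying several binders attach strongly. MCF-7 cells offer no such advantage, although they still take up some vesicles nonspecifically.

Could the fusion protein alter vesicle size or shape enough to explain the difference? It adds only a few nanometres to a particle roughly 100 nanometres across. More importantly, both preparations carry the same anchor and equal amounts of similarly sized monobody, so any physical change is shared and would not favour the binder on A431 cells.

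With vesicle number and brightness matched, the binder-to-control ratio of median fluorescence should therefore be above one for A431 and near one for MCF-7 across the three preparations. This indicates EGFR-directed association, comprising surface-bound and internalised vesicles.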